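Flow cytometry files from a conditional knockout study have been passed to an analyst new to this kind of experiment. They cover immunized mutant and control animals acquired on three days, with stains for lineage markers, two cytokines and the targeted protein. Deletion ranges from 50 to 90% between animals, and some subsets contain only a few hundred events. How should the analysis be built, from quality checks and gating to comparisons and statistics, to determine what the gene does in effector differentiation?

Build the analysis around two comparisons: mutant versus control animals, and protein-negative versus protein-positive cells within each mutant. With 50 to 90% deletion, genotype alone will dilute the effect. First list each animal's genotype, sex, acquisition day and available controls, and choose one or two primary outcomes. Check that both genotypes were run each day, since statistics cannot separate completely confounded effects.

Then work through the files, blinded where possible:

- Plot signal against time to remove clogs, and check each day's compensation with single stains.
- Gate cells by scatter, then singlets, live cells, lineage and activated or antigen-specific cells. Use one template, adjusted by day against controls.
- Set cytokine gates using unstimulated samples. Set the target gate using a known negative population, or failing that a fluorescence-minus-one control.
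- Export frequencies of cells making either or both cytokines, intensity among producers, and absolute numbers if tissue counts exist.
- Keep event counts beside percentages. With 300 parent events, 10% has a 95% interval of roughly 7 to 14%. Flag results based on fewer than about 20 positive events, but retain them, since exclusion removes low responders.

Treat the mouse as the replicate. Fit positive and negative counts by beta-binomial regression with genotype and day, which accommodates unequal precision. With plentiful events, a linear model of logit frequencies is simpler. Use paired comparisons within mutants, plot every animal, report effect sizes with confidence intervals, and correct secondary tests for multiplicity.

A defect confined to protein-negative cells supports a cell-intrinsic role. Apply the same split to controls, because expression may itself track activation. If both populations in mutants are equally impaired relative to control animals, the cause could be environmental, but an intrinsic role remains possible. When differentiation depends on a cytokine the cells make themselves, such as IL-4 in Th2 responses, undeleted cells may fail because too few neighbors supply it. Report that pattern as inconclusive and suggest mixed bone marrow chimeras with enough wild-type cells to restore the response. Mutant cells that still fail beside responding wild-type cells have an intrinsic defect.

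Also compare deletion in naive and effector cells, since enrichment of undeleted effectors suggests a requirement for expansion, survival or differentiation.

If the protein stain does not separate cleanly, rely on the genotype comparison and use each animal's deletion estimate as supporting evidence.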